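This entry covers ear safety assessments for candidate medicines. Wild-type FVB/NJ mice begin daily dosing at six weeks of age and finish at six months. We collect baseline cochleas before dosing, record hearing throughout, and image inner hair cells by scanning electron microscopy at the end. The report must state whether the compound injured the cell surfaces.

1. Include six-month vehicle controls, matched for cochlear position. Normal FVB/NJ cuticular plates can enlarge and develop knobs by about four months despite good hearing, so baseline comparisons could wrongly blame the compound.
2. Define acceptable area and knob appearance from these controls at one viewing angle. Evidence for the age change is limited to one colony, so confirm it in ours.
3. Section doubtful cells radially for transmission microscopy, because surface views can mislead. Uniformly dense plates support normal aging, whereas interrupted or displaced plates indicate injury.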